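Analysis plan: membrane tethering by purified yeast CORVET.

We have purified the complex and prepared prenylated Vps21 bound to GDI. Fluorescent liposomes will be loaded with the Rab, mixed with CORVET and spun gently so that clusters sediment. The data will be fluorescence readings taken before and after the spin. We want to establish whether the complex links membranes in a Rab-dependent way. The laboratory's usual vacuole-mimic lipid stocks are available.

The primary analysis will use liposomes with 10 mol% PI3P. Customary vacuole mimics contain only 1–2 mol%, which suits HOPS but can make active CORVET look inactive.

The remaining lipids, in mol%, will be PC 37.6, PE 18, PS 4.4 and PA 2, all dilinoleoyl, with soy PI 18, ergosterol 8, diacylglycerol 1 and fluorescent PE 1. We will keep this whole background because high PI3P does not rescue plain dilinoleoyl PC/PE or a palmitoyl-oleoyl version.

Vps21-loaded, 100 nm liposomes (0.17 mM lipid) will receive 100 nM CORVET for 10 minutes at 27 °C, followed by 5 minutes at 2,500 × g. The endpoint is 1 − (supernatant fluorescence after spinning / fluorescence before). Rab-dependent tethering must exceed both the buffer-only and Rab-free controls.

Ten percent is a working level based on limited evidence. If funds permit, we will check it by titrating to at least 10 mol%, with PC set to 47.6 minus the PI3P percentage. Weak tethering will prompt a review of the lipids before any judgment of the protein.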